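Electrophysiologists tend to assume that driving heart cells at one rate makes a comparison fair. But pacing can erase a genetic difference in how long each electrical beat lasts, probably by firing the cells before their starting voltages diverge.

Protein chemists place similar trust in thioflavin T, which lights up aggregates. At customary concentrations, it hinders dilute p53 from aggregating, possibly by sticking to the assembling protein. In both fields, the means of observing changes the event.

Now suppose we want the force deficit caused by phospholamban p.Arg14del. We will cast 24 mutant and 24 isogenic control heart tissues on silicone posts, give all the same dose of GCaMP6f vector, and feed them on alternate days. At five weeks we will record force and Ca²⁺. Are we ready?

Our observing tool also participates, and equal exposure needn't have equal effects. Like the dye, GCaMP6f binds its target while the outcome develops. Like pacing, it can draw two genotypes together. In this model, it can strengthen mutants, probably by relieving Ca²⁺-driven stress, while controls weaken slightly. A loss of about half can look like a fifth.

So we must redesign, because our sensor is a partial therapy. Split each line into eight untransduced, eight empty-vector and eight sensor tissues, and repeat across batches. Match age, pacing and external Ca²⁺. Compare sensor with empty vector in both genotypes, as you would drug with vehicle, and report the mutation's cost from the untransduced tissues.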